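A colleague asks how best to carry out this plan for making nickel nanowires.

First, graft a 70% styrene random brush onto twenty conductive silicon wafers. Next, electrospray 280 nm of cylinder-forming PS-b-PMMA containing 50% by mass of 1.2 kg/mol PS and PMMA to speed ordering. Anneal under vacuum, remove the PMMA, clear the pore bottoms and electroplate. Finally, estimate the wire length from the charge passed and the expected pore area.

The plating and the length estimate both require channels running from the surface to the electrode, and this film may well have none. A brush near 70% styrene is the usual choice for standing neat PMMA cylinders upright. In sprayed films of about this thickness containing half very short homopolymer, however, well-ordered cylinders lie flat on essentially that brush. Removing their PMMA would not give the straight pores your calculation assumes.

Graft just one wafer at first. Coat and anneal it as planned, then examine it by grazing-incidence X-ray scattering and cross-sectional SEM, following the cylinders right down to the silicon.

Blending is only a possible cause of the flat orientation, so test it before abandoning the additive. Spray neat copolymer to the same thickness on the same brush, and anneal it beside a blend film until the neat one orders, probably hotter and longer. If only the blend lies flat, blending changes the preference under that anneal. If both do, look to your surfaces or process.

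Hold back the other nineteen wafers until a pilot of the actual blend shows vertical cylinders throughout.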